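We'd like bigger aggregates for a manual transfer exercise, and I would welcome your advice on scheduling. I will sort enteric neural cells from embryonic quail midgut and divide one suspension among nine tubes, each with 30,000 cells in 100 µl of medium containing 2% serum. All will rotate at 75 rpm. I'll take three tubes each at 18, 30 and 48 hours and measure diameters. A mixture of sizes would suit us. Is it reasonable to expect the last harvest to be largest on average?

It is, and your schedule is suitable. Attempts to enlarge these aggregates backfire when people pack in extra cells, since 18 hours of rotation at 0.67–1.0 million cells/ml yields smaller aggregates in much greater numbers. Comparing such tubes with dilute ones can also distort a size comparison. Every tube of yours begins at 0.3 million cells/ml, so neither concern applies. At that density, average diameter continues to increase through 48 hours.

Keep the suspension mixed while dispensing, assign the harvest times beforehand, and start all nine tubes together. At each harvest, image the three assigned tubes at the same magnification and measure the compact, round aggregates. Plot the mean for each tube against time, and show the spread as well, because the later samples will cover a wider range of sizes. You have said that this variation is acceptable.

You can interpret an upward trend as the effect of longer incubation. Run the series as written, and schedule the transfer exercise for the 48-hour harvest.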